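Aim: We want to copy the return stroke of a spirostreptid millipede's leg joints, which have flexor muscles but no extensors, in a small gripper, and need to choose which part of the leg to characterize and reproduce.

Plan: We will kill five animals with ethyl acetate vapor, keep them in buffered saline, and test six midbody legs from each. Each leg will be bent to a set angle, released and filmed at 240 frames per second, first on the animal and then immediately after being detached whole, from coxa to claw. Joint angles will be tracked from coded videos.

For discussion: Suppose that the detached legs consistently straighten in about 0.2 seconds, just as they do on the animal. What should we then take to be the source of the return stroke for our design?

A joint without an extensor could be straightened by fluid pressure from the body, by muscles acting from the trunk, or by something elastic that was loaded during bending. Detaching the leg removes the first two, so an unchanged return would tell us that neither is needed for the movement we filmed. Living animals might still add pressure when walking, but our gripper only needs a mechanism that is sufficient.

Active contraction is an unlikely explanation, since the animals are dead and the muscles at these joints pull the wrong way. Timing is not a worry either, because 0.2 seconds gives us 48 frames. Gravity is a poor candidate as long as the legs return to the same posture however they happen to be held. Ethyl acetate and saline could alter stiffness in both conditions, which makes the exact speed less trustworthy than the existence of the recoil.

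The tempting next step is to name the joint membrane as the spring. But we would have detached the leg whole, so it still contains its hinges, membranes, flexors, tendons and fluid. Our comparison carries all of these along together and cannot choose among them.

Mechanics narrows the list somewhat. Bending slackens a flexor and its tendon, so they cannot pull that joint straight, although muscle squeezed inside a narrow tube could push back. Fluid should escape through an open coxa, but the stump could pinch shut or clot, leaving a sealed cushion that bending would pressurize. Closely matching return times make that less likely without excluding it. Deformed cuticle at the hinge or membrane is the best bet, yet a flexure, a compressed pad and a sealed chamber would be quite different things to build.

We could be confident, then, that the return is passive and stored within the leg, but only moderately sure that the joint cuticle stores it. Before choosing the part, we should take a few of the same legs, cut the segments open on either side of one joint, clear out the muscle and repeat the release while it is wet. If that empty joint springs back as before, we characterize and copy its hinge and membrane.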